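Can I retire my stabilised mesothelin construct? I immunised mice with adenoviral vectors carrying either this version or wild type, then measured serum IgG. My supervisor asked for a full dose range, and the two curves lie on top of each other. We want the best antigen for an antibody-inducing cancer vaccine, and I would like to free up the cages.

Best answer: Hold on to it. Those curves establish a tie only for adenovirus in mice. Even after dilution, each transduced cell may produce enough mesothelin to cover for a poorer design, although that explanation is unproven. For antibodies, compare both versions as protein in squalene emulsion, trying 5 µg first. Pilot wild type for detectable titres well below those from the vector. Then use about ten mice per group, assay against wild-type mesothelin, and retire the construct if the titre ratio's confidence interval rules out a useful improvement. A win still needs testing in your final vaccine.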